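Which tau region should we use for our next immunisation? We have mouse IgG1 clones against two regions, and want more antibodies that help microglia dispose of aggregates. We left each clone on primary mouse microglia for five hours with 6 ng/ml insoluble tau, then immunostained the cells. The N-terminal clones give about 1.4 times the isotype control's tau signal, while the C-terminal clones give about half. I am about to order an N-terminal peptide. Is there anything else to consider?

Hold the order, because your data may favour the C-terminal region. Throughout those five hours, the cells were digesting tau as well as swallowing it, and you stained what remained. Engaging Fcγ receptors promotes lysosomal clearance and can leave about half the control signal. Without that engagement, complexes still enter but linger, so poor clearers can look brightest.

Recalculate each clone's score as 1 − S(clone)/S(isotype), where S is above-background tau spot area per viable cell. Your C-terminal clones score about +0.5 and your N-terminal clones about −0.4. Repeat across 0.01–10 µg/ml in three cell preparations, normalising within each.

Before switching peptides, check that the dim clones are not just blocking entry or hiding tau from your stain. Detect with a non-mouse antibody against a distant epitope. Add anti-CD16/CD32 from 1.5 hours beforehand, titrating up to about 3 µg/ml, and look for tau to rebound, possibly above control.

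If it does, the C-terminal region is your better lead, although clearance in culture does not establish benefit in animals.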